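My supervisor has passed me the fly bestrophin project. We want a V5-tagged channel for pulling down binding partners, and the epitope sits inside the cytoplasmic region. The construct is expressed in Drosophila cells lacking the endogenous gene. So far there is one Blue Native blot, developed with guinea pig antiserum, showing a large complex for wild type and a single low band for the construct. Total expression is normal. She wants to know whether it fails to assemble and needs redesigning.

Before ordering primers, I should ask what I really know, which is only that one serum didn't detect a large complex. The clear low band tempts me to trust the serum, but binding to loose subunits doesn't guarantee binding to packed ones. V5 might have disturbed the main epitopes, with the others covered upon assembly. A scarce complex could also go unseen. I need a second probe and, since that can fail too, evidence that doesn't involve antibodies.

1. I'll check delivery by fractionation and protease accessibility, with a protected protein to show that the membranes stayed sealed. I'll also compare detergent supernatant and pellet, because insoluble protein never enters the gel.
2. I'll load one extract on twin native gels and probe one blot with antiserum and the other with anti-V5. Both get untagged wild type, knockout cells, and a working version with V5 elsewhere.
3. I'll run a dilution series of each antibody on native blots and compare short and long exposures. Our usual western dilution may be much too weak.
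4. Whatever the blots show, I'll record calcium-activated chloride currents from construct, wild-type, and knockout cells, keeping expression near native levels. An iodide influx assay will give a cellular check.
5. If the answers disagree, I'll run a native lane into a second SDS dimension before probing, or send the high slice for mass spectrometry. These are reasonable but unproven ways to settle this, so wild type goes alongside.

A specific high band with either antibody means some channel assembles, although its darkness won't tell me what proportion. Currents without that band would point to a hidden, rare, or detergent-sensitive complex, or an active smaller form, and a partial defect would remain possible. If both antibodies see only small forms and the currents suffer accordingly, I'll tell her that assembly or stability is impaired and move the tag.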